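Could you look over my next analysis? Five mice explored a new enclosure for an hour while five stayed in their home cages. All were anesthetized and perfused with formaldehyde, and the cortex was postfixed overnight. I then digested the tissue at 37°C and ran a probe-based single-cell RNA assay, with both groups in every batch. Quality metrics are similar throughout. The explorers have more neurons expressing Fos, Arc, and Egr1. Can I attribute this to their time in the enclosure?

Yes, provided the difference holds across animals. Those genes deserve suspicion when live tissue is digested, because cells can switch them on during preparation, and chilling does not necessarily prevent a response. In that setting, you would add 4-thiouridine to mark newly made RNA and compare with labeled intact tissue.

Your cortex was fixed before it met the enzyme. Fixed cells cannot transcribe, so the digestion could not have produced these messages, and there would be nothing to label. Proceed with the standard analysis.

1. Apply the same quality filters to all samples, remove doublets, and assign cell types using identity markers.
2. Sum the raw counts for each neuronal type within each mouse.
3. Test explorers against home cage controls with edgeR or DESeq2, including batch in the model and controlling the false discovery rate. You have five replicates per group.
4. Plot the fraction of positive neurons per mouse to check that no single animal drives the difference.

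Keep Fos, Arc, and Egr1 in the data. Regressing them out as stress genes would erase the response you set out to measure.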